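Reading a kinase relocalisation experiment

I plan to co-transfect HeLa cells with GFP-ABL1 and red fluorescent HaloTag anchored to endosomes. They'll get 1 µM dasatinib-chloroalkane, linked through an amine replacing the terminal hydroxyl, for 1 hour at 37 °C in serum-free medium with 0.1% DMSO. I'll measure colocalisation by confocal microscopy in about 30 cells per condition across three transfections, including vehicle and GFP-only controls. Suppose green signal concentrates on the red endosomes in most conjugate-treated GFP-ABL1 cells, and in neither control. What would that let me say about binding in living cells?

Let's trace what has to happen for green to land on red. The conjugate must enter the cell, its chloroalkane must react with HaloTag, and its dasatinib end must hold GFP-ABL1 at the endosome.

We might worry that the linker spoils binding or entry. But dasatinib's hydroxyethyl end points out of the kinase pocket towards solvent, making it a sensible attachment site. The parent drug binds ABL1 at roughly nanomolar concentrations or below, so 1 µM leaves considerable room for losses. More decisively, a conjugate that failed to enter or bind would leave the green signal where it was. That could explain a negative result, but we have recruitment.

Could green collect there for another reason? The vehicle control shows that ABL1 does not ordinarily concentrate on these endosomes, and conjugate-treated GFP-only cells argue against tag binding or red bleed-through. Recruitment through another dasatinib-binding protein is conceivable, but an endogenous partner would have to move a visible share of overexpressed ABL1. Direct binding to its well-established drug pocket is much likelier. Competition with excess free dasatinib would be a useful confirmation.

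So we can say that the conjugate enters living HeLa cells and that its dasatinib portion engages GFP-ABL1 well enough to recruit it to endosomes, at 1 µM within an hour. That is good qualitative evidence of binding in living cells. It does not give us an affinity, or the occupancy of endogenous ABL1 by unmodified dasatinib.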